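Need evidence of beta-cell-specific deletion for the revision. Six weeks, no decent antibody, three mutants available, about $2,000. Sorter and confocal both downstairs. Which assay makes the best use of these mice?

I'd sort islet cells and measure loss of the floxed exon by genomic qPCR, or ddPCR if available. This quantifies both efficiency and specificity within your budget.

Isolate islets from each mutant and three Cre-negative floxed controls, keeping animals separate. Dissociate, fix, stain for insulin and glucagon, and collect beta, alpha and double-negative fractions. Reverse the crosslinks and use amplicons around 100 bp, normalized to an undeleted locus. Include exocrine tissue, liver and hypothalamus, since several insulin-promoter Cre lines recombine in brain.

Rehearse on spare wild types for the first two weeks, because alpha-cell yield will be limiting. If yields stay poor, use the mutants for sections and BaseScope against the deleted exon with insulin staining. Get that quote now, as it could take most of your money.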